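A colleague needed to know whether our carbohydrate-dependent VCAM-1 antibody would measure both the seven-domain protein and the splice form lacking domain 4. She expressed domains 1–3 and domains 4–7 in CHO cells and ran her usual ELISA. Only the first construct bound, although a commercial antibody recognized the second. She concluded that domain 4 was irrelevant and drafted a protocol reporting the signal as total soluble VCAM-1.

Fragment signals reflect the glycans and surfaces that each construct happens to present, which may differ from those on the complete protein. Neither result therefore justifies the word "total" yet.

Domain 4 remains possible. A single domain can bind strongly although a larger piece containing it fails, even from the same cell line. Examples are few, but checking is straightforward. The commercial antibody shows only that its own epitope was available. Meanwhile, domains 1–3 might bind through a glycan that the antibody does not need on full-length VCAM-1.

I would titrate every domain separately, next to the complete ectodomains of both splice forms. In any domain that binds, remove all N-linked sites one at a time, without skipping complex glycans. Divide each mutant's curve area by the unmutated domain's, and carry mutations that lower it into both ectodomains, individually and in combination. Include a deletion of the implicated region. If nothing changes, leave the site unassigned, since other glycans may compensate.

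Report total VCAM-1 only if equal molar amounts of both intact forms respond comparably in the final assay.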